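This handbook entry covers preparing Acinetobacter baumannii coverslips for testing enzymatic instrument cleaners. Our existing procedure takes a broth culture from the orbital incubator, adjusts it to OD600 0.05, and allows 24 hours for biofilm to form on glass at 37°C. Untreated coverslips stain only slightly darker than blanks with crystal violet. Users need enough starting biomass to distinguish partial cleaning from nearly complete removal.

1. Inoculate a fresh colony into low-salt LB (1% tryptone, 0.5% yeast extract, 0.5% NaCl), which favors quorum-sensing signal production.
2. **Grow this starter without shaking for about 24 hours at 37°C.** This step matters most. Static starters give much more biofilm than shaken ones, and adjusting the OD does not erase the difference.
3. Record the vessel, volume, age and lack of agitation, so that others can reproduce the culture's history.
4. Mix only at harvest and promptly dilute to OD600 0.05 in fresh medium. A shaken subculture in between could undo the benefit.
5. Stand 18 mm coverslips upright in 3 mL per well of a 12-well plate for 24 hours at 37°C, because this aerobe tends to perform poorly in ordinary microtiter assays.
6. To quantify biomass after cleaning, dry, stain with 0.04% crystal violet for 20 minutes, wash, extract with 33% acetic acid, and read at 600 nm.
7. Before adopting any strain, compare at least three independent starters grown each way, because the size of the gain is uncertain.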